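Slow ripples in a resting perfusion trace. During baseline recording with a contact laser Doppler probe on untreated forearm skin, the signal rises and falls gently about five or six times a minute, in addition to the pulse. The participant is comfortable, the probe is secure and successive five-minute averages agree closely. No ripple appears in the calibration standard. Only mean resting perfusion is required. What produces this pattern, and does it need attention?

This is almost certainly normal vasomotion, and it needs no correction. Smooth muscle in the small skin arterioles contracts and relaxes rhythmically, altering flow through the tiny volume beneath the probe. Five or six cycles a minute is about 0.1 Hz, within the usual myogenic range.

Spontaneous blood pressure oscillations, called Mayer waves, occur at a similar frequency and may contribute, but you don't need to distinguish them to measure mean perfusion. The quiet calibration standard and secure probe argue against an artefact, and the matching averages show that the baseline has settled.

Carry on using a five-minute mean. It covers 25 to 30 cycles, so peaks and troughs average out, whereas a reading lasting a few seconds could land on either. Use the same window for everyone and exclude only obvious movement spikes. No extra filtering is needed, even if the ripples are more prominent in some participants.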